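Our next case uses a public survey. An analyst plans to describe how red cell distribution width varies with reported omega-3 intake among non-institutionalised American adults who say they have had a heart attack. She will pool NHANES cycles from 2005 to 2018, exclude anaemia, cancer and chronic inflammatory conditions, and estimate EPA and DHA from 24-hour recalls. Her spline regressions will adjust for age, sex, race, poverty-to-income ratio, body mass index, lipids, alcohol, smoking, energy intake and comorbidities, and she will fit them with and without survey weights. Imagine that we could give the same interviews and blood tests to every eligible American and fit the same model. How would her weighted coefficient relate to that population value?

The target is the coefficient obtained by giving the same interviews and blood tests to every eligible American and fitting the same model. The task is therefore to follow the information and find any loss that affects the survey but not that census.

Omega-3 starts in food, passes through memory into a recall, and is converted to EPA and DHA using food tables. Much is left behind, since fish is eaten episodically and a day's recall represents usual intake poorly. This can considerably flatten the relationship with true intake. The census would use the same recalls, however, and suffer the same flattening. The same holds for self-reported heart attacks and the red cell measurement.

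The values then enter the regression, where income ratio and the other covariates may capture affluence and diet quality incompletely. Part of the omega-3 coefficient could well reflect wealthier people eating better. That would matter for a causal claim, but the identical confounding is present in the census coefficient, so it creates no gap between the two.

The step that does differ is who gets measured. NHANES oversamples some groups and loses people at interview, examination and recall. The weights account for the design and for measured predictors of non-response. Frailer survivors may still participate less, but shifting the slope materially would require participation to depend appreciably on intake and red cell distribution width jointly, beyond the weights and covariates. Nothing given suggests that.

Her weighted coefficient should therefore estimate the population value approximately without bias, differing mainly through sampling error. She should use the dietary weights divided by seven for the pooled cycles, retain the strata and sampling units, and analyse eligible adults as a subpopulation. The unweighted fit may be more precise, but the weighted one targets the descriptive quantity she wants.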